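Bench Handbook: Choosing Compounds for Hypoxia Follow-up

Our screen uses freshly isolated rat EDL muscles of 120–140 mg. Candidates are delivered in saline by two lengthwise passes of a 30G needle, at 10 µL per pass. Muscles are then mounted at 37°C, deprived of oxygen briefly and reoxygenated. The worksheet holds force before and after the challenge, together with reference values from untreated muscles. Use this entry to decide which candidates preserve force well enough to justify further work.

A quick ranking against untreated muscles would discard useful compounds, because it charges each candidate for damage done during delivery. Expect the needle to take away about 30% of maximal specific force before hypoxia begins, even though its cross-section suggests only a few percent.

1. Pilot untreated, needle-only and vehicle groups on the same timetable. Needle-only against untreated measures the puncture cost, and vehicle against needle-only measures the fluid cost. Plan on vehicle force being 0.7 of untreated force, then substitute our measured ratio, because the evidence behind that figure is slim.

2. Use the same number, length and direction of passes every time. The tracks cause the loss, so inconsistent technique could reorder the candidates. If more force is needed, try shorter or fewer tracks first, as 20 µL of saline has no detectable cost.

3. Assess force at 100–200 Hz. A punctured muscle can look normal during a twitch or at 60 Hz.

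4. Take each baseline after injection, and calculate retention as force after the challenge divided by that baseline. An earlier baseline would count needle injury as hypoxic injury. Expect the three control groups to retain similar fractions despite starting at different strengths.

5. Rank candidates by retention relative to vehicle. Both groups carry the same tracks, so this comparison isolates the compound.

6. List absolute specific force beside retention. A compound can improve the fraction while leaving muscles weaker than those never injected.

7. Judge toxicity against vehicle too. Even tolerated solutions can leave baselines a little under two-thirds of untreated force.

8. Accept the ranking once untreated muscles reach our normal force and needle-only and vehicle values agree. A vehicle group that is much weaker than needle-only points to the solution or its volume.

Repeat the pilot for other muscles, needles, paths or volumes, or for injections in living animals followed by recovery.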